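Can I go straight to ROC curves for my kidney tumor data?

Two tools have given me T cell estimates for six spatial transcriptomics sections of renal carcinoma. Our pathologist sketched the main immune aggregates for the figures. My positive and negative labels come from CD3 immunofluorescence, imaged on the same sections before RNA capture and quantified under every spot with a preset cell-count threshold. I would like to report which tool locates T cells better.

Best answer: Yes, score both tools against your CD3 labels, using AUROC and average precision for each section. Extra checking is needed when negatives are simply whatever lies outside a pathologist's drawing, because whole infiltrates can go undrawn and a tool is then punished for detecting them. Your labels come from an independent stain measured under every spot, so an aggregate absent from the sketches still counts as positive. Blinded regrading of unmarked spots is unnecessary here. Compare the tools section by section and report how consistently one leads.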